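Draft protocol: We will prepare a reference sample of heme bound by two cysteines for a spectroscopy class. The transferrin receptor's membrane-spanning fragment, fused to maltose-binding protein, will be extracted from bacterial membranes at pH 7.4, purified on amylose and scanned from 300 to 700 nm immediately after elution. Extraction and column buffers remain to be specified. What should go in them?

Comments: Deterioration in storage is the usual fear with a reference sample, but yours is read at once.

The unwritten buffers matter more, since they will surround the protein with a huge excess of an additive, and at such ratios slight effects become substantial. In flow cytometry, blood-like levels of albumin can brighten a binding signal and mimic better affinity, for reasons still untested.

Your additive will be detergent, and here it can subtract something. On limited evidence, this fragment has two cysteine thiolates on its heme in Triton X-100, but resembles its cysteine mutants in dodecyl maltoside (DDM). The class could receive a coloured sample illustrating the wrong coordination.

1. Solubilize most of the membranes in 1% fresh Triton, and a portion in 2% DDM, for an hour at 4°C.
2. Centrifuge at 40,000 × g for 30 minutes.
3. Purify in 0.1% Triton or 0.2% DDM, respectively, eluting with 10 mM maltose.
4. Scan against matching buffers, looking for bands near 370 and 450 nm.
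5. Use the preparation showing both as the reference, and put its detergent on the label.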